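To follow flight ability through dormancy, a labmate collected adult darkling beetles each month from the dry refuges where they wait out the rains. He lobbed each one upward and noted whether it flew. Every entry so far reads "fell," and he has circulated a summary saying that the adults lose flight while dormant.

The summary goes beyond the evidence, because a toss may draw no reaction from dormant beetles that are fully able to fly. He should use their drive to stay dry. Have him center an earthen tile in a tray, pour in water until half the tile is covered, and release about 20 beetles onto the wet part left exposed. Dampness encourages departure, while the surrounding water prevents leaving on foot. He should report fliers out of the total each month. Any takeoff disproves complete loss, whereas staying put shows only that no flight occurred.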